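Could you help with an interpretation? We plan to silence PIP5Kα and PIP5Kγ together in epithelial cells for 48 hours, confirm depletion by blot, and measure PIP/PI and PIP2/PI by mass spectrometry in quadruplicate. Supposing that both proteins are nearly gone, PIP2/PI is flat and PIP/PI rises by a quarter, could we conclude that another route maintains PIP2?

Failed silencing is the obvious worry, but your blots would exclude that. I'd look instead at the denominator that both results share. When a treatment shrinks the reference, everything divided by it looks larger. In zebrafish gene editing, a modified guide can raise the share of edits that are exact without detectably adding any, because it makes fewer faulty ones.

Your reference is PI, and this double knockdown can lower it even in viable cells, for unknown reasons. If PI and PIP2 each fell by 20% while PIP held steady, you would get exactly your pattern, and would call a loss compensation.

So establish that PI is stable first. Divide it by its internal standard alone, compare identically seeded cultures, and use cell counts to distinguish fewer cells from less PI per cell. If it shifts, report each lipid against its standard and an independent measure of input. Such measures may be too noisy to resolve 20%, in which case call the change undetermined. Then switch to a 30-minute dose series of a pan-PIP5K inhibitor, and check PI again.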